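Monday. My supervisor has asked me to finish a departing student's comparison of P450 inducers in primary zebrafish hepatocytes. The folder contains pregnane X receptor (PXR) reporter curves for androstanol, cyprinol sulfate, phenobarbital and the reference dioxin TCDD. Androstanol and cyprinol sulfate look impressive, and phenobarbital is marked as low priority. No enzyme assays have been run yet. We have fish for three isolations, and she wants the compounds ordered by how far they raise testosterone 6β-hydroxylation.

Most people would start by copying the reporter order and confirming the leaders at up to 100 μM, perhaps dropping phenobarbital because fish lack the constitutive androstane receptor. That would probably cost me one of the better inducers. I can trust the reporter for approximate doses of PXR agonists, but I have to get the maxima from hepatocytes.

My working expectation is TCDD first, phenobarbital at about half its activity, androstanol at half that again, and cyprinol sulfate barely above vehicle. Support for this is slim, so I'll see whether it holds in each isolation.

The doses matter most. Phenobarbital is half-maximal near 0.9 mM, so I'll go up to 3 mM. I'll center androstanol on 20 μM, TCDD on 0.15 nM and cyprinol sulfate on its reporter midpoint. Everything gets 48 hours, with vehicle controls and a viability check.

I'll integrate the 6β peak alone, as I don't expect the 15α, 16α or 16β products to move. Then I'll fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with C as concentration, EC50 as the midpoint and n as the slope. Potency and maximum get separate comparisons with the reporter.

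Parallel wells will go to ethoxyresorufin O-deethylase (EROD), a marker of the aryl hydrocarbon receptor. If TCDD raises both activities with matching EC50 values, far below its PXR range, that points to this receptor. Phenobarbital and androstanol should leave EROD flat and act within their PXR ranges. Without knockdowns, I'll call those assignments provisional.

I also want flurbiprofen 4-hydroxylation as a second readout, where phenobarbital may beat even TCDD. My ranking must therefore name its substrate.

If the steroid and bile salt do lag, the hepatocytes may be clearing them. That idea is untested, so I'll save medium early and late and measure the parent compounds before offering it as the reason.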